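Material that drops out during sample preparation can take the difference between your groups with it.

Soil scientists, for instance, separate minerals in a dense salt solution and often rinse them before measuring carbon. The rinses remove carbon too, probably by dispersing particles and dissolving organic matter. Soils lose unequal amounts, so even a flawless analyser gives a distorted comparison. Our plate readers are equally blind to anything you don't bring us.

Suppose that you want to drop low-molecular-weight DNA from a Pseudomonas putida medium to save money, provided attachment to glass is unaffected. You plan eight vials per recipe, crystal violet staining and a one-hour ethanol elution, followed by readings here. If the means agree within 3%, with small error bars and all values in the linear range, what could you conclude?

You could be comparing unequal portions of two totals. Your two recipes are like the two soils, and your drained vials are like the rinse water that nobody analyses. Films grown with short DNA can withhold more dye from ethanol, so the richer recipe may be underread, and you might remove an ingredient that was working. You could claim only that ethanol-extractable dye did not detectably differ.

Soil workers can skip their rinse, but your measurement needs an elution, so add another. Before accepting the match, give every drained vial, controls included, one hour in 10% acetic acid at the volume used for ethanol. Bring us both extracts, with dye standards in each solvent, for reading at 570 nm. Report the fractions separately and as summed masses. Call staining unchanged only if the confidence interval for the difference in totals excludes any change that matters to you.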